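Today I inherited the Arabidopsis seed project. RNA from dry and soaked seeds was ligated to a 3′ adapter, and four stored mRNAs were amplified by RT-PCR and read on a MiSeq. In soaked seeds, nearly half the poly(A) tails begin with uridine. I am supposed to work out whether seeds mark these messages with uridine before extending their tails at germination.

First I need to know whether that uridine survives a change of method. Ligation-PCR amplicons can show U rivaling A at the tail's start when other preparations find little. Refiltering won't settle this, since every read shares the library's biases. I'll make ribodepleted RNA-seq libraries from the same seed stages and collect a few dozen reads crossing each transcript's UTR-tail junction, enough to distinguish half from a few percent. At each position, I'll divide U counts by tails reaching it. Unless frequency and position agree, I'll report a possibly technical amplicon observation and propose no mechanism.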